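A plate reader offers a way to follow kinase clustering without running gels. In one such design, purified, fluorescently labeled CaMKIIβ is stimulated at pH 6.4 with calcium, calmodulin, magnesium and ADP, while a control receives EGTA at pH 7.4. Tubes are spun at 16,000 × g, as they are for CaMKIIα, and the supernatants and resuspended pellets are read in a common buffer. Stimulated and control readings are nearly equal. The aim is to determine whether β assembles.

Let f be the fraction of kinase in clusters, c the share of clusters collected and b the share of free holoenzyme collected. If fluorescence is proportional to protein, the pellet and supernatant signals give

F = P/(P + S) = fc + (1 − f)b.

The control gives F₀ = b, so

F − F₀ = f(c − b).

Equal readings can therefore mean either no clusters or poor collection, whatever the detector. At 16,000 × g, c is substantial for α but small for β, whose clusters are probably smaller or less dense. The control supplies b but cannot supply c, so collection itself must improve.

First pre-clear the stock at 100,000 × g for 45 min at 4 °C, so that old aggregates do not inflate the background. Induce as before, then spin equal volumes of both reactions at **100,000 × g for 30 min at 4 °C**. Report F, F₀ and F/F₀.

The difference also vanishes as b approaches one, so if controls mostly pellet, recheck the stock and spin more briefly. This force is not a demonstrated optimum, and labels can alter assembly, so compare both forces and confirm with unlabeled β.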